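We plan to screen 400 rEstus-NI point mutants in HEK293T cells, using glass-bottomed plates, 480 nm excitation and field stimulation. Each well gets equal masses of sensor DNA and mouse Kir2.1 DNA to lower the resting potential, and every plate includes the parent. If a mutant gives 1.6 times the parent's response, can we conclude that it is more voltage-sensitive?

Your scores would all be measured beside a second overexpressed membrane protein. Something added to set the conditions can also act on the molecule being judged, and if candidates differ in their susceptibility, the ranking partly measures tolerance of the addition.

Here the addition is Kir2.1, which roughly halves the rEstus-NI response, probably by packing against its voltage-sensing domain. Mutants that perform alike alone can lose anywhere from 15% to 65%. One that keeps 80% of its signal while the parent keeps half would score your 1.6 without being any better by itself. Dividing by the parent cannot remove that bias, and retesting winners won't recover good variants already discarded.

So you couldn't conclude that. Kir2.1 shrinks these sensors' responses and moves their midpoints positive, even when it conducts nothing. Replace it before screening. Try chicken Kir2.2, which costs rEstus-NI a tenth or less, and titrate its DNA against measured resting potential. Then clamp the parent and several mutants from −120 to +80 mV, with and without the new channel. Start the screen if losses and midpoint shifts are small and the ranking holds.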